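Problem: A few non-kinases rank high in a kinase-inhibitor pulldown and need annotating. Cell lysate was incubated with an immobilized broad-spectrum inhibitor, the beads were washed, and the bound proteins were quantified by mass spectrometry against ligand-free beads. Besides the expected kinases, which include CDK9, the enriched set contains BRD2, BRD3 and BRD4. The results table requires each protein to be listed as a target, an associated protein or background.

Likely cause: The inhibitor may occupy bromodomain acetyl-lysine pockets. Chemically diverse ligands, including VI16743 and linkable SB203580, enrich these three proteins together, and an obvious acetyl-lysine mimic is not required. Listing them as CDK9 passengers risks losing real targets. Broad-spectrum beads capture CDK9 regardless, and BRD2 and BRD3 lack the C-terminal motif that BRD4 uses to recruit it.

Remedy: Enter each as "putative direct binder, probably through its bromodomains; indirect capture not excluded." Keep ligand-free beads as the background, since a kinase-inactive analogue may still bind bromodomains.

Verification: Enrichment alone is not proof, so run separate dose series of free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor. Free ligand establishes only specificity. A protein that leaves with the BET inhibitor but stays when CDK9 is displaced probably binds directly. One that follows the CDK9 curve is probably carried by the kinase.

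Exception: Indirect capture remains a good explanation when BRD4 accompanies CDK9 and cyclin T while BRD2 and BRD3, although detectable in the lysate, are unenriched.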